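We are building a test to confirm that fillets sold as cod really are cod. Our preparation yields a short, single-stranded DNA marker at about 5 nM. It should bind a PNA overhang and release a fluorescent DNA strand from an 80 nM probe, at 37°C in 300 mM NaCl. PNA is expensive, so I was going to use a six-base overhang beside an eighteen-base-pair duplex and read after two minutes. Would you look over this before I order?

A positive sample lights up once the marker has caught the overhang and worked through the duplex, exchanging one strong PNA–DNA pair after another. That is much slower than exchange in an all-DNA probe, so your two-minute reading could make real cod look negative.

1. Lengthen the overhang to ten bases, which matters most. The familiar plateau at six bases and 10⁶ M⁻¹s⁻¹ does not apply. Here speed keeps increasing through ten bases and only nears 10⁵ M⁻¹s⁻¹.
2. Recover the cost by trimming the duplex to fourteen pairs, provided it stays stable. This should barely affect speed. Avoid purine-rich or self-complementary PNA.
3. Estimate the wait for 90% signal as 2.3/(kR), where R is the probe concentration. At 80 nM, expect five minutes at best, and allow sixteen in case k is 3 × 10⁴ M⁻¹s⁻¹.
4. Test these figures, because they rest on few sequences and your labels may shift them. Follow pure synthetic marker every 20 seconds for at least an hour. Confirm the final level with a separately annealed sample, then set your reading time from that curve.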